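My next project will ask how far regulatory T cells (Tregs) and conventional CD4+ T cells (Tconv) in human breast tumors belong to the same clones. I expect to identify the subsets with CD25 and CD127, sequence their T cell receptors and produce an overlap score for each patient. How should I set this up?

I need to decide where CD25+CD127+ cells go. In breast tumors, they can resemble activated Tregs and share their clones, so calling them conventional can raise my score.

I'll keep them apart from CD25+CD127− Tregs and CD25− Tconv, and compare FOXP3, CCR8 and CTLA4 across all three within each tumor. Resemblance won't tell me their origin. Then I'll compute overlap with them separate and again pooled into Tconv, since a clear change reveals dependence on my gate. I'll report them separately and count them as conventional only if they match the CD25− cells.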